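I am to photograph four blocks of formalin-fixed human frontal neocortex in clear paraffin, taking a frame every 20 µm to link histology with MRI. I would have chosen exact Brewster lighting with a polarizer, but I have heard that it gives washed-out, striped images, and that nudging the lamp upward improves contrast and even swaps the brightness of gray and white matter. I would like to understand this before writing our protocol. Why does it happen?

The effect itself is real. In this material, exact alignment gives weak contrast and prominent vertical stripes, and a slight offset improves contrast and reverses the brightness order of gray and white matter.

I can see two candidate explanations. At Brewster's angle the surface reflection is s-polarized, and my polarizer is set to pass it. That bright reflection could be burying the light from the tissue until I move the lamp. Or the angle could be incidental, and moving the lamp might just send everyday mirror glare past the lens, leaving light scattered by surface texture or shallow tissue. A better picture would fit either story, so getting one will not tell me which is right. As for the stripes, knife marks are a plausible source.

Fortunately, both explanations lead to the same protocol.

I start with the camera and lamp on opposite sides of the block, each 57° from the surface normal. That comes from arctan(n), with n about 1.54 for paraffin. I turn the linear polarizer in front of the lens until it passes the s-polarized reflection.

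Then comes the step that makes the difference. Without touching the camera or polarizer, I raise the lamp a few degrees and aim it down at the face. I want the least movement that gives clear contrast. A larger move can make the stripes disappear, which will be tempting, but it can also show tissue beneath the cut. I will watch for that where the cortex slopes away under the wax.

After that, the lighting stays constant through the series. I identify gray and white matter by anatomy and recheck thresholds after any lamp movement. For the stripes that remain, I can compare column normalization with Fourier masking, each combined with median filtering, and keep the cleaner images.

The protocol will offer both explanations as possibilities and prescribe one setting: polarizer on, lamp slightly raised, some stripes accepted.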